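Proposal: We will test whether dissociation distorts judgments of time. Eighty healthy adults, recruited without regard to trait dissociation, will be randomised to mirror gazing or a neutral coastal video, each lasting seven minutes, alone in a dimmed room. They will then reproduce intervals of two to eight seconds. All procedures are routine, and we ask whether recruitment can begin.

Review: My concern is that the sole reference group receives a substantial experience of its own. If a reference moves the outcome in the treatment's direction, the comparison underestimates the treatment. Pharmacologists meet this with PIR3.5, a supposedly inactive control that, for unknown reasons, kills more cells in some leukaemia lines than the inhibitor it accompanies.

The coastal video occupies that position here. Any distortion of time caused by dissociation could appear in both arms, and the authors might wrongly report that there is none.

Recruitment should wait for one amendment. Watching nature footage passively, alone and in low light, is a mild induction, raising depersonalization and derealization at average and high trait levels. Controls should instead read a neutral factual article for seven minutes under identical conditions. Support for reading is still thin, and it does increase absorption, so please score absorption and depersonalization/derealization separately at baseline, after induction and after the timing task.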